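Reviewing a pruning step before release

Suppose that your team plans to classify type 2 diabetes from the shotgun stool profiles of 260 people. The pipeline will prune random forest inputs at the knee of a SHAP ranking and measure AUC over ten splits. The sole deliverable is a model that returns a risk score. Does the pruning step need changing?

No fix is needed. SHAP becomes a concern when you cut gut microbiome rankings at the knee and report only the features shared by every split. That shortlist comes out smaller than with Gini importance, and sometimes empty, although labs' results vary and anyone needing such a list should compare both on their own data.

Your deliverable is a risk score, so no shared list is required, and AUC does not differ significantly between the two metrics. Prune within each training set, measure held-out performance as usual, and keep SHAP.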